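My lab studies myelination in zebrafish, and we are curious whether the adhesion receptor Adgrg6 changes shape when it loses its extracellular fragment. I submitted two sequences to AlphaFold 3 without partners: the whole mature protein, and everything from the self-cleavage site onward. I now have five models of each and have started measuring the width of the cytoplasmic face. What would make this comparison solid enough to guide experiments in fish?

The most useful change is to leave the cytoplasmic tail out of both submissions. With no G protein available, the predictor may fill the coupling cavity with the receptor's own unstructured C-terminus and arrange the helices as though something had bound. Low pLDDT offers no protection, and additional sampling would only repeat the bias. How often this affects Adgrg6 is uncertain, so look for it with every residue displayed.

Locate the end of helix 8 using related structures and the confidence profile, and terminate both sequences just beyond it. Preserve their different N-termini, because those are your comparison. Try a second boundary a few residues away and verify that the helix remains folded.

Collect roughly 100 models for each form, with and without the tail. Measure two distances across the cytoplasmic face and two across the ligand pocket, and record whether the tethered agonist docks. Long versus short inputs reveal the tail's contribution. The two short inputs then suggest what losing the extracellular fragment does. Check that suggestion in a cell signaling assay before making fish lines.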